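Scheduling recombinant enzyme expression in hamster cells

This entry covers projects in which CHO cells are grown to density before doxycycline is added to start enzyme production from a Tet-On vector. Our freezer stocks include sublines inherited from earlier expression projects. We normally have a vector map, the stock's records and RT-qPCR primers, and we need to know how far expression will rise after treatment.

1. Trace every construct the host has received, including its promoters. The new vector alone cannot predict induction, because tTA from earlier Tet-Off work activates the same promoter without doxycycline.

2. Transfect the parental stock with a Tet-responsive reporter carrying no rtTA. Bright signal that doxycycline suppresses reveals tTA. In such stocks, expect enzyme production throughout expansion and probably little further gain.

3. Pilot the full vector at 0, 24 and 48 hours, with and without drug, since that expectation rests on mechanism. Compute ΔCt as enzyme Ct minus reference Ct, and induction as 2^(untreated ΔCt − treated ΔCt).

4. Record untreated ΔCt beside each ratio. A ratio near one can mean either that expression was already high or that it never started.

5. Count treated and untreated parental cells, because doxycycline could alter growth through any older genes under tTA control.

6. Move to a tTA-free stock or a cumate switch if tTA is active and production must be delayed. Tetracycline-free serum cannot lower this baseline, because tTA works best without the drug.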